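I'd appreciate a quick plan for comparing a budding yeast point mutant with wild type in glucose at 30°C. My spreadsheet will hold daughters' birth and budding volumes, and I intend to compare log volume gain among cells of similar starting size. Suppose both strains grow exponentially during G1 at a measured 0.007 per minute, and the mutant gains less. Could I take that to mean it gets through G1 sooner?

Yes. Gain misleads when growth rates differ, because a slower daughter budding on the normal schedule adds less volume and seems to lack a G1/S inhibitor. Your strains share one specific growth rate, so log gain is 0.007 times G1 minutes in both.

Calculate ln(budding volume / birth volume) for each daughter, bin by birth volume, and average the mutant-minus-wild-type differences between bin medians. Dividing by 0.007 expresses the result in minutes. Use your volume score as intended.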